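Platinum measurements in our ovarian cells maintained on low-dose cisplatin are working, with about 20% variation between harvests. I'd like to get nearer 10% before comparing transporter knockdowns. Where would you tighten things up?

I'd start with harvest timing and normalisation, since the instrument usually contributes only a few percent. Fix the seeding density, medium volume and interval since the last dose, for example by always harvesting at 70 to 80% confluence, 24 hours after fresh drug. In a maintained culture, platinum per cell depends on growth as well as uptake, so keep the time since splitting constant too.

Next, normalise to something measured in the sample you digest. Cell counts can easily vary by 10 to 15%, and losses during washing add more. Wash the monolayer quickly three times with ice-cold PBS, lyse it, and take one well-mixed aliquot for triplicate BCA readings and another for digestion. Phosphorus or sulfur measured in the digest is a good alternative if your facility offers it, though phosphorus means washing with saline instead.

Dosing is the other likely source. Make cisplatin at about 0.5 mg/mL in 0.9% saline, or use a single lot of clinical solution, and keep it dark at room temperature, since it can precipitate in the fridge. Avoid DMSO, which reacts with it. Dose all flasks from one freshly made batch of medium and stick to one serum lot.

To see where the effort will pay, harvest three parallel flasks on three occasions, split one lysate each time into duplicate digests, and run everything together with an iridium or bismuth internal standard. Disagreeing duplicates point to digestion or measurement, scatter among flasks to washing or normalisation, and shifts between days to culture or dosing.

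If the variation is mostly between days, you may not need to reach 10%. Put a non-targeting control in every harvest and analyse log values with harvest as a block, so shared shifts cancel. Four to six independent harvests is a sensible start. Record doubling times and add a two-hour uptake assay in previously undosed cells, because a knockdown that merely slows growth can raise platinum and look like a transport effect.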